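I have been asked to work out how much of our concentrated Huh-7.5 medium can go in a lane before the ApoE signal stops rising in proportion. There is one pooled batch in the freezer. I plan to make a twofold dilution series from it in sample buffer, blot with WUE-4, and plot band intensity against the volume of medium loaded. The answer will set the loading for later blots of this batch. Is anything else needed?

Sialic acid does reduce the WUE-4 signal from Huh-7.5 ApoE, so I would digest with neuraminidase if I were comparing media that might be sialylated differently, such as treated and control harvests. Here every lane comes from one pool. Dilution leaves its mix of glycoforms unchanged, so sialylation cannot differ along the series, and no digest is needed.

I will run the dilutions as planned, sum the ApoE bands in each lane, subtract background and find the stretch where signal is proportional to volume. Later loads of this batch will go in the middle of that stretch.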